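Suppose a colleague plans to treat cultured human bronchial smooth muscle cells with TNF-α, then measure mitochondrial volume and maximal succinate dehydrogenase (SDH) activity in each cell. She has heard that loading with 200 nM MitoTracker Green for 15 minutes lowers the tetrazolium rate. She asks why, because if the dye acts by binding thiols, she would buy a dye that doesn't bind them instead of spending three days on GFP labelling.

The cause is unknown. Thiol binding is one possibility, but solvent, Hoechst counterstain, washing or illumination could be responsible instead. Her choice must therefore follow from what the calculation requires.

SDH activity reduces tetrazolium to formazan, whose optical density at 570 nm is OD = εlc. Here c is concentration, ε is 26,478 M⁻¹ cm⁻¹, and l is the nominal path length, a fixed optical slice thickness in centimetres. Over the linear period, the rate is therefore R = (ΔOD/min)/(εl).

The confocal stack supplies D = mitochondrial volume/cell volume, so activity per mitochondrial volume is A = R/D.

It follows that labelling must leave R intact. Green loading lowers R despite extensive washing and an artificial electron carrier, and that loss passes directly into A. A dye's lack of thiol reactivity would not show that it avoids the loss. Matrix-targeted GFP does not detectably alter R in these cells.

D must also be measured consistently, and GFP gives a larger D than MitoTracker Red. She should spend the three days and use GFP for both treated and control cultures.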